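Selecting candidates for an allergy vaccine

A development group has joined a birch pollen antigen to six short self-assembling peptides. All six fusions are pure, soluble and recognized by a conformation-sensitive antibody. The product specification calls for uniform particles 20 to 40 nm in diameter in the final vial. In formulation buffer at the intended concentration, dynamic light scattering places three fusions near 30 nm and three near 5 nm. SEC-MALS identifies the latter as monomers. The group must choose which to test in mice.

Size can be a misleading filter when the only objective is a stronger immune response. A peptide fusion that appears monomeric may still outperform unfused antigen, and an open search should leave room for it. Here, however, the product must be a defined particle in the vial. Sizing measures that requirement directly, under the relevant conditions, so the usual selection by size is correct.

1. Confirm that purity, solubility, yield and native antibody binding are adequate. A particle of the right diameter is of little use if its antigen is misfolded or it cannot be made in quantity.

2. Apply the size specification. Advance the three fusions near 30 nm and set aside the monomers, which would fail the specification whatever titers they induced.

3. Check uniformity. Examine the width of the light scattering distribution, and look for a single main SEC-MALS peak with a consistent molar mass across it. Divide that mass by the subunit mass to estimate the number of subunits. Electron microscopy can distinguish regular particles from similarly sized aggregates.

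4. Pool the particle fractions and measure them again after storage and in an independent batch. The material must still meet the specification when it is administered.

5. Immunize with the qualifying particles, alongside unfused antigen of identical domain boundaries, at matched antigen dose and with the same adjuvant. If places are short, break ties toward small or shielded scaffolds.

6. Measure antigen titers, blocking activity and anti-scaffold titers, and choose among the particles on those results.

There is no need to run dissociation measurements or lymph node imaging on the rejected monomers, since neither result could make them eligible for this product.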